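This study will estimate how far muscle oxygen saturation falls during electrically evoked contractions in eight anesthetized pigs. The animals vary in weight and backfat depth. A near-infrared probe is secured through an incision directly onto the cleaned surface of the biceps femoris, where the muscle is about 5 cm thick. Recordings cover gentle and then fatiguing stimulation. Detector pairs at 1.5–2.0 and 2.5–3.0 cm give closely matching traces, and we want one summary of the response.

The analysis will use the recorded saturations without adjustment for body fat.

Such adjustment matters when light must cross subcutaneous fat. That layer changes little during contractions and can blunt both detector pairs alike, so matching traces can conceal an underestimate. Recordings through intact skin would call for relating each fall to fat thickness and comparing total hemoglobin between pairs. Here the probe rests on the muscle itself, which is thick enough to contain the sampled volume. Backfat lies outside the light path.

We will proceed as follows.

1. We will exclude segments with lost contact or blood pooled beneath the probe.
2. We will calculate saturation as 100 × oxygenated hemoglobin/total hemoglobin, with myoglobin included in both.
3. For each pig, we will subtract saturation at the end of fatiguing stimulation from saturation during gentle stimulation.
4. We will report the mean fall and its 95% confidence interval from the longer pair, with the shorter pair as a consistency check.

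The result will be described as desaturation of the sampled muscle.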